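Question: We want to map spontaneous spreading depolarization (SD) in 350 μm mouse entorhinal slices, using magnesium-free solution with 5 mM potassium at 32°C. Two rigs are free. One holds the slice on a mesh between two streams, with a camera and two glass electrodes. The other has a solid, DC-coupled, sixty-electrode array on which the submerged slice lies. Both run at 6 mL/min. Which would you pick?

Best answer: These rigs differ in how they maintain the tissue as well as in how they measure it. Whenever you wait for a living preparation to do something unprompted, its housing helps to set the odds, so an identical solution doesn't promise an identical yield.

The solid array blocks flow beneath the slice, while the mesh leaves both faces bathed. You could end up with sixty electrodes and few waves, then wrongly decide that entorhinal cortex resists SD.

For that region this is a suspicion, but the pattern in hippocampus is clear. Species and chamber largely govern SD in your solution. It occurs in about four fifths of mouse slices with flow on both sides, and one fifth with flow on top only. Better oxygenation is the probable reason. Good flow won't make rats a substitute, either, as their submerged slices mostly give seizure-like events and practically no SD.

Take the mesh rig and let the camera do the mapping. Run some mouse hippocampal slices first, with an electrode in CA3, where most should show SD. Then establish your own entorhinal rate. Allow a full hour per slice, since even in hippocampus the first events take about 35 minutes, and identify SD by a large DC shift together with an optical front moving a few millimetres per minute.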